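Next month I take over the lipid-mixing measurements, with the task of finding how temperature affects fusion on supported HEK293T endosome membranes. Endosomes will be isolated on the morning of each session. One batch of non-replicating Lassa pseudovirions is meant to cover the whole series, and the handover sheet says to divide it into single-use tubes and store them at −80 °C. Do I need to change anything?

The freezer makes me pause, because endosomes stored at −80 °C give misshapen membranes that bind particles but won't fuse with them. Here, though, the endosomes are fresh every morning. Only the pseudovirions get frozen, and they remain able to fuse and never have to form the planar membrane. Single-use aliquots also give me the same particle batch at every temperature. I'll follow the sheet as written: freeze the particles, thaw one tube per session, and run the usual untreated fusion control alongside the measurements.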